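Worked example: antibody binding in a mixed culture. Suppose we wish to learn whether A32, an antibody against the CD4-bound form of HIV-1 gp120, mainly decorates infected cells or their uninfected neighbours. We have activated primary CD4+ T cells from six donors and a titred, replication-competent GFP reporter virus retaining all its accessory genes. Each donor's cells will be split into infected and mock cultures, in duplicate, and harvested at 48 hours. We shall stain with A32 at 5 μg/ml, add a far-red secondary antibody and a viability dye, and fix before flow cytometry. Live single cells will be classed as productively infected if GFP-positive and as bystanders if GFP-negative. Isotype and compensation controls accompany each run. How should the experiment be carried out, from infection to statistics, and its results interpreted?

The GFP-negative gate will include some newly infected cells. These make little Env and should be a minority, so they are unlikely to explain staining across that population.

Infect under appropriate containment, wash away the inoculum, and stain at 48 hours as planned. Gate live singlets, setting the GFP boundary with mock cells. Subtract mock A32 median fluorescence from each population, average duplicates, and compare the six donor pairs with a paired test, reporting the confidence interval.

Expect A32 mainly to decorate bystanders, whose CD4 captures shed gp120 and exposes the epitope. GFP-positive cells should stain weakly because Nef and Vpu remove CD4, leaving their Env closed.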